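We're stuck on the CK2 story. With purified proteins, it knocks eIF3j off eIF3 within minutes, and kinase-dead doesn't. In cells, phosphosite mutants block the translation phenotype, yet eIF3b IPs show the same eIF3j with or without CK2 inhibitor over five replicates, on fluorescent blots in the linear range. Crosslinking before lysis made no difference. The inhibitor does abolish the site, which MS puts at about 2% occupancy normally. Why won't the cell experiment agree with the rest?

Your results may all agree. At 2% occupancy, even if every phosphorylated molecule leaves eIF3, the inhibitor would raise binding from about 98 to 100, assuming most eIF3j is bound. No Western can resolve that, with or without crosslinking. In vitro, CK2 probably phosphorylates most of the protein.

I'd stop repeating the bulk IP and ask where the phosphorylated molecules are. Assuming the site is on eIF3j, compare its occupancy in input, eIF3b IP and unbound fractions by targeted MS, ideally with heavy peptide standards. Release predicts strong depletion from the IP. Keep phosphatase inhibitors and CK2 inhibitor in the lysis buffer. A phosphospecific antibody also works, using inhibitor-treated cells to validate it. If the site is on another subunit, look for depletion in an eIF3j IP.

You can also IP CK2 itself, with and without inhibitor, to sample just the complexes it is acting on. Release predicts that inhibitor raises eIF3j per eIF3b while eIF3b per CK2 holds steady. CK2 may bind too briefly for this, so first check that milligrams of lysate yield eIF3b above an IgG control.

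Then try raising occupancy with CK2 overexpression or brief calyculin A, using the nonphosphorylatable mutant as the control. A phosphomimetic is a useful fallback, though it may not mimic phosphate.

A small pool can still drive the phenotype if phosphorylation turns over quickly or occurs on particular initiation complexes. A short inhibitor time course tests turnover, and gradient fractions test location. If phosphorylated eIF3j is just as abundant in the bound fraction, I'd reconsider release as the cellular mechanism.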